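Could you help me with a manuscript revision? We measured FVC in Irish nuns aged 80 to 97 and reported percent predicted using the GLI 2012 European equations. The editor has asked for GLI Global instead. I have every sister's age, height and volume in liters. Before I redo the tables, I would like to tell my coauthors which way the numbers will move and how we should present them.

Tell them to expect lower values. At 163 cm, GLI Global (2023) predicts a larger FVC than any 2012 group once women pass about 78. Men cross at about 91. The familiar gain for Europeans applies to younger adults.

This is possible because Global is a fresh fit, free to fall outside the older curves. Its ancestry weights stay constant across age, while its oldest data remain largely European. That shifting membership seems to have flattened the decline, though refitting has not confirmed the explanation.

First, calculate both predictions at each sister's actual age and height. Taller women cross earlier, so your shortest, youngest sisters may barely change or gain a little. Next, multiply each existing score by her European prediction divided by her Global prediction, and plot the change against age. Expect the largest proportional losses in the oldest.

Finally, rebuild the tables with GLI 2012 Other, an average of the four groups that keeps their age curve. Lead with Global and show both if your conclusions differ. Reference data at these ages are thin, so avoid presenting lower scores as newly discovered impairment.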